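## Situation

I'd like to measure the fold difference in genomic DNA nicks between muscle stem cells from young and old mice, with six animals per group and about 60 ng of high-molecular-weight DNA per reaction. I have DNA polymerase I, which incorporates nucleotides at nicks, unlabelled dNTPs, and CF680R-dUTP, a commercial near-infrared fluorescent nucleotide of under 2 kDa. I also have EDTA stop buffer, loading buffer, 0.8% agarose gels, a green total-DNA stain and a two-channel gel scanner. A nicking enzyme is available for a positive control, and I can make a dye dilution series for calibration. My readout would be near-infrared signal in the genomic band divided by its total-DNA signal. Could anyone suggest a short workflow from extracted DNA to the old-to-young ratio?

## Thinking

The tempting route is to label, stop, load and scan, trusting the gel to remove free nucleotide. I need to see whether the band would then really report nicks.

Polymerase I translates each nick, so signal depends on tract length as well as nick number. With identical short reactions, that factor should largely cancel in a ratio. Extraction adds nicks too, but the DNA is high molecular weight, and nothing suggests the groups were handled differently.

What about the free dye? Sixty nanograms is about 90 pmol of base pairs, so an illustrative nick every 100 kb gives about 1 fmol of sites. A 20 µl reaction with 1 µM label holds 20 pmol, vastly more than will be incorporated. Being under 2 kDa sounds like a guarantee of running far ahead, but mobility depends on charge relative to drag. A nucleotide carrying a bulky dye can have much less charge for its size than DNA, and could run slowly enough to overlap the genomic band. I don't know this conjugate's mobility, so that is a risk, but even slight overlap could swamp the signal and pull the ratio towards one. A nicked positive control would still glow reassuringly.

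So I would remove the free label before electrophoresis. I'd incubate 60 ng from each mouse with one master mix of polymerase, dNTPs and CF680R-dUTP, starting with 30 minutes at 15 °C, and stop with EDTA. Then I'd purify on magnetic beads, which suit small amounts of long DNA, run the 0.8% gel, stain and scan both channels. Dividing by total DNA should absorb modest recovery differences.

I'd first take spare DNA through that workflow with and without polymerase, alongside the nicked control. The lane without polymerase should be essentially dark in the near-infrared at the genomic position, and the dye series will show the linear range.

With that confirmed, I'd calculate each animal's near-infrared to green ratio, subtract the no-polymerase value, and divide the mean of the six old mice by that of the six young, with a confidence interval across animals.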